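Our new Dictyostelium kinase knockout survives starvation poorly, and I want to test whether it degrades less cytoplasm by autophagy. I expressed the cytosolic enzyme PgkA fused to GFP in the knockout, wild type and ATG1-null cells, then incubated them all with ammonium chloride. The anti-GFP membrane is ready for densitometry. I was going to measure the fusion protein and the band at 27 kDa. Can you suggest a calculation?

Go ahead with those two bands. Scoring at 27 kDa can miss the product of a tandem RFP-GFP reporter, whose fluorophores may remain linked after cleavage. Your PgkA carries GFP alone, so the usual reading applies.

After removing background, divide the free GFP intensity by the sum of free GFP and intact fusion in that lane. Check that ATG1-null cells give a much smaller value than wild type, then compare the kinase knockout under the same treatment. A reproducible drop supports reduced autophagic breakdown of cytoplasm.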